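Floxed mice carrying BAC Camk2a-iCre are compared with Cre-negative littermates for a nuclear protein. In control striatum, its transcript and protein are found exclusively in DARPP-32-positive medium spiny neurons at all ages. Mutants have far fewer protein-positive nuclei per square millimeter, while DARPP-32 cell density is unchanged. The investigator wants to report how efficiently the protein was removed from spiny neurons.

**Question 1. When does this driver's reputation for targeting projection neurons give a wrong prediction?**

It misleads when striatal cholinergic interneurons express the floxed gene. The line recombines in roughly four fifths of those cells, so a protein largely confined to them can disappear from most positive nuclei even though the cells survive and were supposed to be spared.

**Question 2. Does that affect these counts?**

It does not, because striatal expression of this gene is exclusive to spiny neurons. Cholinergic cells contribute no positive nuclei in controls, and excising a gene that is silent in them subtracts nothing from the count. No interneuron correction or additional reporter cross is needed for this measurement.

**Question 3. How should efficiency be calculated and interpreted?**

Use the standard comparison. Average positive nuclei per square millimeter over matched sections for each mouse, then calculate 1 − (mean mutant density ÷ mean control density). Since DARPP-32 cell density is preserved, report this as the fraction of normally expressing spiny neurons that have lost the protein.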